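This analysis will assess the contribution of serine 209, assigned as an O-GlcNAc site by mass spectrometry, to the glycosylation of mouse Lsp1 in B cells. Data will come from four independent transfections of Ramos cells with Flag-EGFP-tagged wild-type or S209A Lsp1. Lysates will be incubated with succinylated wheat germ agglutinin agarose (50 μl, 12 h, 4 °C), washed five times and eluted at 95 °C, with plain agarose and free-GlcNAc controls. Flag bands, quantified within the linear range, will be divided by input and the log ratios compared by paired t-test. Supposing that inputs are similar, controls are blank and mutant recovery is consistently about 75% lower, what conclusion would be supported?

A 75% fall in recovery will be read as loss of a major O-GlcNAc site. Because the lectin can also capture proteins through glycosylated partners, the mutation could instead have disrupted an interaction. However, that would require a residue independently assigned as glycosylated to control binding to another glycoprotein while its own sugar contributed little, which is a much less economical explanation. Similar inputs exclude poor expression, and blank controls establish sugar-dependent capture. We will therefore conclude that serine 209 is a major contributor to O-GlcNAcylation of tagged Lsp1 in Ramos cells. Residual binding may reflect other sites, and the percentage will be reported as lectin recovery rather than site occupancy.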